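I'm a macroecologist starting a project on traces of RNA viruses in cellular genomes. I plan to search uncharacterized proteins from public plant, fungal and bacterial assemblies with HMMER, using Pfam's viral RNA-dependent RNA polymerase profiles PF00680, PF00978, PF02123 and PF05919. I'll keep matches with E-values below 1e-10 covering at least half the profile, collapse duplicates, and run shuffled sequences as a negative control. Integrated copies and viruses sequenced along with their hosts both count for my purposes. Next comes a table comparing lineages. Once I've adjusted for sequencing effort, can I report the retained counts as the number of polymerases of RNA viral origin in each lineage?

What could enter the count wrongly? Chance matches should be rare at your threshold. Viruses sequenced with their hosts count by your definition. Reverse transcriptases are harder to dismiss. They share the polymerase core and abound in plant and fungal retroelements and bacterial group II introns. Your cutoffs should remove most, but a small leak could dominate where true hits are scarce. Would shuffling reveal that? No, because it destroys the shared motifs.

What gets lost before the search? DNA assemblies mostly miss viruses that exist only as RNA. Integrated copies often carry stops and frameshifts, so many never become predicted proteins. Those already named as polymerases drop out of an uncharacterized set. That favours lineages with intact but poorly labelled copies.

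What gets lost in the search itself? Your four profiles cover picorna-like, alpha-like, toti-like and mitovirus polymerases, with some relatives. They are not built for negative-strand viruses, which have left copies in plant genomes. They also omit the dedicated profile for RNA phage replicases. So the bacterial column could miss its main real viruses while collecting retroelements. The coverage rule then removes short, eroded fragments.

Is anything favoured? Mitovirus remnants are common in plant mitochondrial DNA. Plant counts may therefore depend on whether organelle sequence was included and annotated.

Can an effort adjustment repair this? I don't see how. More sequencing does not supply a missing profile or correct a wrong identity. I'm confident that detection will differ among lineages, though less sure how many reverse transcriptases will pass.

So no, I would not report these as the number of polymerases of viral origin. First compare the retained hits against all of Pfam, keeping those that fit viral polymerases clearly better than reverse transcriptases. Then report them by profile, as detected homologues among uncharacterized proteins, without reading low counts as biological scarcity.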